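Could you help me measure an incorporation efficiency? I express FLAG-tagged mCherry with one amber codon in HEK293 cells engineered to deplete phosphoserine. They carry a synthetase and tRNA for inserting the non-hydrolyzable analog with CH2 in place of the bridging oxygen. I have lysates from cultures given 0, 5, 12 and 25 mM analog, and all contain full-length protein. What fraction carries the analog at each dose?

Use a short Phos-tag run, since full-length protein can form without incorporation. Although its higher second pKa suggests an intermediate shift, the analog can run far above both phosphoserine and serine. Running long enough to split those two can blur its band and make you undercount it.

1. Make serine, phosphoserine and analog mCherry standards in E. coli, and load them beside your lysates.
2. Start with an 8% Phos-tag gel at 25 mA for 100–120 minutes. Choose the shortest time giving a compact, separate analog band, and let serine and phosphoserine co-migrate.
3. Blot the entire resolving gel. Score the high band that matches the analog standard and is missing at 0 mM.
4. Calculate upper / (upper + lower) for each dose. Even at the highest, around half may remain below.

Check that the bands merge on ordinary SDS-PAGE, and search tandem mass spectra for analog, phosphoserine, serine and glutamine. Evidence for this band order is narrow, so let your standards establish it for mCherry.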